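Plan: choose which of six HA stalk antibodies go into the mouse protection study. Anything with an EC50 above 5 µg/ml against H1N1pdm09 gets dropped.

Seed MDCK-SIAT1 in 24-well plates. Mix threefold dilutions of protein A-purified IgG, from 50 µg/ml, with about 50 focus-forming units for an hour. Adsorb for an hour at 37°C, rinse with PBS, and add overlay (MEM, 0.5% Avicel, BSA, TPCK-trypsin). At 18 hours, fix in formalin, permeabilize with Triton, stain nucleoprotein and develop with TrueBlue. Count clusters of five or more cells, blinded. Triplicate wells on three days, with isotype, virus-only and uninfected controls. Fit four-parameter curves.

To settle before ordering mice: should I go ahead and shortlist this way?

The shortlist is only useful if this assay ranks antibodies by properties that protect mice. Its mechanics look reasonable. MDCK-SIAT1 cells suit H1N1pdm09, trypsin with BSA permits spread, and Avicel should keep foci distinct at 18 hours. About 50 foci per well is countable, while purified IgG avoids the nonspecific inhibitors found in serum.

The timing of antibody exposure matters more. Stalk antibodies generally allow attachment and instead block fusion in the endosome. Antibody bound during preincubation can travel in with the virion, so the assay will detect some real activity. However, the rinse removes free antibody and the overlay contains none. Any virus that establishes infection then spreads unopposed, and inhibition of HA cleavage, release and subsequent entry goes unmeasured. Antibodies that dissociate quickly may also lose their hold on attached virions. EC50 values could therefore shift upward by different amounts for different candidates. Since stalk antibodies often neutralize at roughly microgram-per-millilitre concentrations, a modest shift could carry a good one across the cutoff. None of the listed controls would reveal this.

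Even with continuous exposure, MDCK cultures lack the Fc-receptor-bearing cells that contribute substantially to stalk-mediated protection in mice. A weak neutralizer with good binding and a suitable Fc can protect well, so an absolute neutralization threshold risks discarding it.

The shortlist should not be made as written, and two changes are warranted. Keep each antibody in the overlay at its matching concentration, so that the existing five-cell criterion also registers inhibition of spread. Then use the EC50 to rank candidates, dropping one above 5 µg/ml only if it also performs poorly in a mouse Fc-receptor reporter assay on infected cells. It is quite likely that the present format understates potency, although whether that would change the choice among these six remains uncertain.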